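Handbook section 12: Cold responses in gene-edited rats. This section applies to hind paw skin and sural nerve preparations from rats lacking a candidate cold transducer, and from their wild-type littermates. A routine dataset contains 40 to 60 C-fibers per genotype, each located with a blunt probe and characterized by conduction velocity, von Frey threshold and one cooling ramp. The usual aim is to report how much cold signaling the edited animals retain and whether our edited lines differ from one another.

The routine dataset is sufficient for conclusions about common fiber types. For anything broader, add an ice search in every genotype. A class unseen in n units may still form about 3/n of the population, so 60 units can overlook one fiber in twenty, even if it responds to probing. If those fibers fire strongly, you will understate what remains, and different lines may look identical.

1. Cool every probe-found unit, and calculate the percentage of responders from these alone. They were chosen without regard to cold sensitivity.
2. Run both searches at 33–35°C with increased flow. A 30–32°C bath can conceal fibers with thresholds in that range, and fast flow speeds rewarming.
3. Divide filaments until each carries C-fiber activity and one to five mechanical fields. Set the gain on these so that small spikes are visible.
4. Sweep a 1 cm³ ice cube slowly just over the corium. Avoid contact, which would excite mechanoreceptors. A hit fires briskly at once and stops soon after the ice leaves.
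5. Ring the spot, verify one unit and allow rewarming. Cool to about 7°C over 60 seconds, because handheld ice is not a measurable stimulus.
6. Probe the field, since both nociceptors and pure thermoreceptors respond to ice.
7. Record all filaments, including negative and multi-unit ones, and report positives divided by the number tested. Allow at least 100 per edited line. Yields in rats are uncertain, so check your technique in littermates first.
8. Measure spike count, peak rate, threshold and static fraction (near-plateau spikes divided by total spikes). Read the window from the temperature trace. A low fraction indicates adaptation.
9. Graph each search separately before pooling, because ice selects vigorous units.
10. Report depletion only after comparable effort across genotypes, and confirm channel dependence with a blocker. A difference of a few fibers is weak evidence by itself.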